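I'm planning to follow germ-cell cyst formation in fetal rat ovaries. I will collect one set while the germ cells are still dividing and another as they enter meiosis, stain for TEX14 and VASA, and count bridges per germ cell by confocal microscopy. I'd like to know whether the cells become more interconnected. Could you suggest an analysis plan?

Add RacGAP to the stain, and count RacGAP rings and TEX14 rings separately per germ cell. In wild-type mouse ovaries, TEX14 marks about half of RacGAP rings at E12.5 and about 90% at E14.5, so TEX14 counts climb while RacGAP counts do not. Rats may differ, so measure that share at both your stages, alongside mouse controls of those two ages. RacGAP-only rings could be young bridges or transient midbodies left by division, which means neither count alone establishes changing connectivity. If your shares are low or unequal, report both counts.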